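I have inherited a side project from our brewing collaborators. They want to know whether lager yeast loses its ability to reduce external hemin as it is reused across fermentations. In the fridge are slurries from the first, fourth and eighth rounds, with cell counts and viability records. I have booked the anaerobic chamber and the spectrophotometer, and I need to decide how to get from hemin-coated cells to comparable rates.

My first instinct is to extract everything I can, but I need the heme in the state the yeast left it. Ordinary 40% pyridine would push the ferrous peak up during processing. Leaking reductants are the suspected cause, so I might mistake fragile yeast for active yeast, with no correction available.

I will therefore settle for a quick surface strip. Everything stays oxygen-free. Each pellet gets 600 µL of 10% pyridine in 0.2 M NaOH, and after 1–2 minutes it goes into the centrifuge at top speed. The NaOH worries me less, as signals are reasonably steady in it at 10–20% pyridine.

Extra pyridine must wait until I have lifted off 500 µL of supernatant. Adding 125 µL PBS and 375 µL of the 40% alkaline reagent then takes it to 20%. I will take four sealed scans inside 15 minutes, add dithionite, and plot 100 × corrected A557 before/after against incubation hours. Those slopes are my rates.

The evidence behind 10% is slim, so I should first try it alongside 20% and 40% on these slurries. I want the mildest wash with level readings and sufficient recovery, though very fast reduction during washing could still escape me.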